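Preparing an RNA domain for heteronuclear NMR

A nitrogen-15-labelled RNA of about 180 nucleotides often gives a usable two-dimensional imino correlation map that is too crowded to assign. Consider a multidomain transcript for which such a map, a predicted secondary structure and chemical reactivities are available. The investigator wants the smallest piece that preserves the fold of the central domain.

Predicted boundaries are unreliable guides, because folding can depend on one terminal nucleotide that neither modelling nor probing singles out. Instead, shorten both ends in 10-nucleotide steps, overlaying each map on the parent's under identical conditions. Continue past misfolded constructs, cutting the ends unequally, since removing a stranded half of a helix can restore native pairing. Where neighbouring constructs differ, move one end a nucleotide at a time, even if both fail. Keep the shortest piece with every core cross-peak and no new ones. How common such sensitivity is remains uncertain.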